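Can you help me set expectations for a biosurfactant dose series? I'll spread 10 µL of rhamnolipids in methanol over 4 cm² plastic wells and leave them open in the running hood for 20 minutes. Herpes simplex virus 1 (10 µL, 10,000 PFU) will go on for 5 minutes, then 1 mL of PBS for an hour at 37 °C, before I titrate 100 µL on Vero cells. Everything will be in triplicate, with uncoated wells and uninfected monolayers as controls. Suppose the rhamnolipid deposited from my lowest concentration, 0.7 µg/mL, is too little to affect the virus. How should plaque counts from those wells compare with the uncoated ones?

With the rhamnolipid inactive at this dose, about 7 ng per well, the remaining difference is that the coated wells received methanol. Could enough linger to damage the viral envelope? Ten microlitres over 4 cm² makes a film only about 25 µm thick, which should evaporate within a few minutes at most in a running hood. Rapid inactivation takes methanol concentrations of tens of percent, so your 10 µL inoculum would need to meet microlitres of solvent. After 20 minutes open, nothing close to that will remain.

Both sets of wells then share the same contact time, hour at 37 °C and recovery losses. Recovering 10,000 PFU in about 1 mL puts at most roughly 1,000 PFU in each 100 µL sample, so a tenfold dilution would give up to about 100 plaques for easy counting.

The 0.7 µg/mL wells should give the same plaque counts as the uncoated wells, within ordinary replicate scatter, corresponding to about 100% relative infectivity.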